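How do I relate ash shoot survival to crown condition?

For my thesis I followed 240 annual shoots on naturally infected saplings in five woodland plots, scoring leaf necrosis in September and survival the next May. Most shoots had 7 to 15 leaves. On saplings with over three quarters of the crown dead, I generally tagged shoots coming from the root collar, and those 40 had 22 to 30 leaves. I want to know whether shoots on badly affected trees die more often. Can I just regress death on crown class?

Your 40 collar shoots all have more than 20 leaves, and they all sit in your worst crown class. Shoots this vigorous can have far less necrosis and mortality than ordinary ones, despite offering the fungus more leaves to enter. Your regression could therefore suggest that severe dieback protects shoots.

Separate them first. The pattern has only modest observational support, so inspect necrosis and survival against leaf count and origin within your plots.

For the ordinary shoots, treat deaths from girdling below the annual growth as missing. Use linked logistic models with tree and plot random effects, relating necrosis to crown class and tree cover, and death to those plus necrosis probability and defoliation. Trees with dieback typically have around four times the odds of ordinary shoot death. If your worst class has almost no ordinary shoots, acknowledge that you cannot estimate its effect well.

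Finally, describe the sprouts on their own and add them back as a sensitivity check. Even if all 40 survived, their mortality could be about 3/40, or higher given shared trees.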